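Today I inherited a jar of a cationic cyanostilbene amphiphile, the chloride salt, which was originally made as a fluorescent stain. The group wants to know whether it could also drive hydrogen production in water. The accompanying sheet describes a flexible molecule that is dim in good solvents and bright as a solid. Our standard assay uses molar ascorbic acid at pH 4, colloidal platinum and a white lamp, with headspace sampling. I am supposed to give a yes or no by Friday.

Before I can believe a no, I need to know that I tested particles. Dim in solution and bright as a solid suggests that free molecules waste their excitation through motion. My first instinct was that so much donor would screen the charges and drive them together. But the kind of anion can outweigh the amount, and ascorbate can keep a cationic dye dissolved. The chloride it came with will be little help. I need a charge-diffuse partner such as iodide or hexafluorophosphate.

I will begin by adding sodium iodide stepwise to the dye in the assay medium itself, measuring fluorescence quantum yield at each step. Where the yield climbs and flattens, I will look for particles under the microscope. A titration in dilute acetate would not transfer, because the salt requirement can differ by tens of times.

For the first illuminated vials, I will use 0.1 mM dye in 1 M ascorbic acid at pH 4, followed by 3 nm platinum particles to about 8 µM platinum. The iodide goes in last, at 25 µL of 1 M stock per millilitre of final mixture, unless the titration points elsewhere. Then I will purge with nitrogen and stir under 100 mW/cm² of white light. Worry about poisoning the platinum is no reason to omit iodide, since hydrogen evolution can proceed with it there.

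I must resist tidying up the suspension by heating and slow cooling. Rapidly formed aggregates can be about ten times as active as annealed ones, a gap that brightness would understate. Every vial gets identical thermal handling.

As checks, I will replace the salt solution with water in a partner vial, and filter an illuminated sample to assay solid and filtrate separately. I expect any activity to follow the solid.

These numbers come from a single, different dye family. I will run replicates, and Friday's answer will state whether assembly was confirmed.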